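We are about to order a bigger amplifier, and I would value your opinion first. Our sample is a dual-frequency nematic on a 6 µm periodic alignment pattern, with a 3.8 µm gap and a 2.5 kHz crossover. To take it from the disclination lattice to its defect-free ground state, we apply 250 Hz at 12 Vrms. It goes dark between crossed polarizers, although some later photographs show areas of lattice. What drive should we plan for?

Darkness under voltage followed by lattice afterward suggests that you are reorienting the bulk while the network's structure survives. A larger amplifier would not dependably change that.

Use the vigorous director fluctuations at crossover to disrupt it first. At about 8 Vrms, lower the frequency steadily from 7 kHz to 1 kHz, allowing roughly half a minute. Remain there until the sample is largely upright with no lines, then power down. These settings are only starting values, so confirm over repeated resets, with the polarizers removed, that the lattice stays away.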